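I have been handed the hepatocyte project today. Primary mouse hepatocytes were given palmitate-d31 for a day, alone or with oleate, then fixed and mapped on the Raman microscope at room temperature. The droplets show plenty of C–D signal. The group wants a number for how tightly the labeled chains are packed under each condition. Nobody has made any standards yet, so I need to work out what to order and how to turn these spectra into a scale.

The usual choice would be dried blends of palmitic acid-d31 and oleic acid, but these can miss the narrow, low-wavenumber band of palmitate-loaded droplets whatever ratio I try. They probably mix incompletely, and the liquid, oleic-rich ones cannot represent ordered chains.

So I will order the phospholipids DPPC-d62 and DOPC, even though droplets are mostly neutral lipid. What I need is a matching band shape. I will combine them in chloroform at DOPC/DPPC-d62 ratios x from 0 to 8 in half steps, dry them on calcium fluoride, and check that about ten positions per spot agree.

After cropping to 2000–2300 cm⁻¹, removing the slope and normalizing, I can interpolate across x. Each droplet then gets a least-squares fit to a scaled reference plus measured background and a linear baseline. I expect palmitate alone to land near zero and oleate to push x upward.

The support for this comes from fixed HeLa cells, so I must inspect overlays and residuals for both hepatocyte treatments. Anything peaking below pure DPPC-d62 gets reported as out of range, and x only indexes order.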